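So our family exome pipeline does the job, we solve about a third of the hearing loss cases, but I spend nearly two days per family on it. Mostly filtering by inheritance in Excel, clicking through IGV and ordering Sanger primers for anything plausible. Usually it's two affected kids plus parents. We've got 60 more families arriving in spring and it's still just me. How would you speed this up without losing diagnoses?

I'd automate the inheritance filtering, review known hearing loss genes first, and reserve Sanger for variants you intend to report. A few hours per straightforward family is a reasonable target.

Joint-call each family, annotate with VEP, gnomAD, ClinVar and SpliceAI, and use slivar to produce one table covering homozygous, compound heterozygous, X-linked and dominant candidates. Start below 1% frequency for recessive variants and 0.1% for dominant ones, exempting known pathogenic alleles, since some in GJB2 exceed those cutoffs. Flag missing or weak parental genotypes rather than discarding them. Build compound heterozygous pairs from variants the children share, across all genes, and use the parents afterwards to rank and phase. Requiring one call from each parent loses the gene whenever a carrier is miscalled as reference. If you'd rather avoid scripting, seqr or Franklin can do much of this.

Review the PanelApp hearing loss genes first, including syndromic ones, because Usher syndrome can look nonsyndromic in children. Keep a second list of single strong hits in recessive genes, plus pathogenic findings in only one child, since siblings can have different causes. Send unsolved families through Exomiser and cap that review at an hour or two, with reanalysis annually.

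Run ExomeDepth on each batch, too. STRC and OTOA are unreliable in exomes because of pseudogenes, so use MLPA where they fit, particularly STRC in mild to moderate loss. Check for GJB6 deletions when you find a lone GJB2 allele.

Replace the clicking with igv-reports or IGV batch snapshots showing all four relatives at each shortlisted site. If a candidate is called in both children but neither parent, check the parents' reads before rejecting it, whatever the genotype quality, especially beside a repeat. Classify before ordering primers, as the exomes usually give you segregation and phase. If your reporting rules allow, confirm only doubtful calls or inheritance, complex indels and variants in homologous regions. Order in batches and keep primers for recurrent exons.

Before spring, run your solved families through the new workflow and require it to recover every diagnosis, investigating any miss before you freeze the settings. Ask now for pedigrees, audiograms and onset ages on a standard form, so you aren't chasing clinicians for 60 families at once.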